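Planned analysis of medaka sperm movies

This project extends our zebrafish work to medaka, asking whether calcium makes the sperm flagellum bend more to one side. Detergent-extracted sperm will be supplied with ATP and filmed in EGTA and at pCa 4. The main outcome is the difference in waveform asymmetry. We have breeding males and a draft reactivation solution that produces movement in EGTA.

Using the draft solution unchecked could make an ATP problem look like calcium arrest. In zebrafish, more ATP quickens beating but reactivates fewer sperm, and 150–200 µM can stop them at pCa 4 while controls still move. Medaka may differ, since many species tolerate millimolar ATP. We will therefore test 50, 100, 150 and 200 µM, plus the draft concentration, in both conditions, with 50 µM ADP to limit frequency variation. Scoring fraction beating separately from speed, we will adopt for all samples the level giving the most steadily beating cells in calcium.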